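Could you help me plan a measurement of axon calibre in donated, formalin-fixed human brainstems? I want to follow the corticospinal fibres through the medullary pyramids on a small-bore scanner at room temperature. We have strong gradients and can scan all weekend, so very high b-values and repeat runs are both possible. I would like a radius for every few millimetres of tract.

Build the experiment around comparing two estimates. In living, healthy adults, corticospinal radii from the spherical mean are typically some 10% larger than those from spherical variance, although both are reproducible. Repeat runs alone would miss that. Whether your fixed tissue behaves likewise is something to measure.

1. Choose two high shells, b₁ < b₂. An in vivo recipe uses 6 and 30 ms/µm², 120 and 240 directions, and Δ/δ = 30/15 ms. Cool, fixed tissue has slower diffusion, so expect to need higher b-values and an intrinsic diffusivity D₀ below the in vivo 2.5 µm²/ms.

2. Estimate intracellular parallel diffusivity, D∥, from additional lower shells.

3. Fit spherical harmonics to order six with a Rician likelihood. Average the order-zero and order-two coefficient norms over coherent, high-signal segments. Stay above the decussation, because crossing fibres collapse the variance.

4. For each order, take the lower-to-higher shell ratio R and calculate D⊥ = ln[cR√(b₁/b₂)]/(b₂ − b₁). For the mean, c = 1. For the variance, c ≈ [1 − 3/(2b₂D∥)]/[1 − 3/(2b₁D∥)]. Then r⁴ = (48/7)δ(Δ − δ/3)D₀D⊥, provided δ is long relative to r²/D₀.

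5. Compare the two radii by paired tests and Lin's concordance. They should coincide if one cylinder describes the signal.

6. Pass cylinder-only synthetic data through the analysis at your settings and noise level, and vary D∥ across values plausible for your specimens. If the true radius is missed or a gap disappears, improve the scan or fit first. A gap that withstands both checks probably reflects the model.

Resist picking the variance as the winner. It is more vulnerable to noise bias, and although it discards somas in simulations, modelled astrocytes and oligodendrocytes push both radii upward.

If the estimates agree, go ahead with your profile. If they stay apart, plot both along the pyramids as effective MR radii, without crediting the separation to any cell type.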